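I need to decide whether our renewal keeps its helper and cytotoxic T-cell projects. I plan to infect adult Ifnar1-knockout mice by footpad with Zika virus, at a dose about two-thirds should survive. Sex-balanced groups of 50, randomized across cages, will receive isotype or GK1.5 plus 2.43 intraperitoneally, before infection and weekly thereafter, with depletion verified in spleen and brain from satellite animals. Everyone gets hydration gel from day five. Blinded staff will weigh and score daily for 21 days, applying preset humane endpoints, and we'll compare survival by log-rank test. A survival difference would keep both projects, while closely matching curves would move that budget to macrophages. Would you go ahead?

Consider what happens in a mouse lacking type I interferon signaling. Zika spreads from the footpad within days and reaches the brain and spinal cord, with T cells arriving at roughly the time illness develops. CD4 cells support neutralizing antibody and viral control. CD8 cells also clear virus, but they do so partly by attacking infected neurons, which can itself cause paralysis and trigger a humane endpoint.

Giving GK1.5 and 2.43 together removes both the protection and that source of injury. A depleted mouse might die from uncontrolled infection while its control cagemate dies from immune damage, at a similar time and with similar probability. Closely matching curves could therefore conceal two important T-cell effects, and they would provide no positive evidence for macrophages. A survival difference would also be ambiguous, since one subset could account for all of it while you funded both.

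The other risks look well covered. Depletion could be incomplete in the brain or wane over time, but you dose weekly and check that tissue directly. Weak mice could die from failing to reach water, which the gel mitigates equally across groups. Roughly two-thirds survival leaves room to see either benefit or harm. None of these safeguards, however, can separate opposing effects within the same animal.

I would go ahead with two changes. First, add CD4-only and CD8-only depletion arms alongside the existing groups, so that each project has its own test. Second, extend the satellite cohort to compare viral load with tissue injury in brain and spinal cord at roughly day seven or eight, before deaths select the survivors, because CD8 protection and damage could cancel even within one arm. Move the budget only if those comparisons also show little effect. I cannot predict how closely the effects would cancel, but I am confident that combined depletion alone risks the wrong funding decision.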